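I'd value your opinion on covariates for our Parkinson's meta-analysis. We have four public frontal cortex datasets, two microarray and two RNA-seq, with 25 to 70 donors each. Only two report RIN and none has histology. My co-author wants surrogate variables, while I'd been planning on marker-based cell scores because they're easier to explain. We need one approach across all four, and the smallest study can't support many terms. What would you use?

I'd use surrogate variables for the main analysis, estimated separately in each dataset. With RIN missing from two studies and no histology, you need something that can capture degradation, batch and dissection differences together. Cell scores address only composition, and their meaning can shift between platforms as different markers are measured.

Fit diagnosis, age and sex plus the surrogate variables, protecting diagnosis in the full model. Use sva on the log array intensities and svaseq on filtered, normalised counts. Estimate the number with num.sv, but set a cap in advance. As a rule of thumb, I'd allow two or three for the 25-donor study and about five for the largest. The same rule everywhere counts as one approach, even when the numbers differ. Then run limma, with voom for the RNA-seq, and combine standardised effect sizes in a random-effects model, since arrays compress fold changes.

Your cell scores will still make this easy to explain. Correlate them, and RIN where available, with the surrogate variables, so you can show readers what was adjusted for.

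I'd also run a sensitivity analysis replacing the surrogate variables with just neuron and oligodendrocyte scores. Calculate each as the mean z-score of 20 to 50 markers measured in all four datasets. Skip the rarer types, particularly OPCs, whose scores are unstable in bulk tissue. This would be the better main model if your question is specifically about expression changes beyond cell composition, because sva can leave in composition differences that track diagnosis. Neither method can rescue a study in which cases and controls were processed in separate batches, so check that first.

Before pooling, look for shared donors, as public Parkinson's datasets often draw on the same brain banks. Check recorded sex against XIST and Y-linked genes too, and leave out each study in turn to see whether one is driving your hits.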